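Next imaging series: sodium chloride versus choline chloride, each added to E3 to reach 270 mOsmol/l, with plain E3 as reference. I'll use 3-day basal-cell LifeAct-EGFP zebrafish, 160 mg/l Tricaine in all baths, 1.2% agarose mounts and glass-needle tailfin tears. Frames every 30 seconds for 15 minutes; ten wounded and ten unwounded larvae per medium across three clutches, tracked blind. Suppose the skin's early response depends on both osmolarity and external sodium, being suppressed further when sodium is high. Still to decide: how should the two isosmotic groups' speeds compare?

Cells in wounded larvae should move more slowly in sodium chloride than in choline chloride, and both groups should be slower than those in plain E3.

Plain E3 is far more dilute than interstitial fluid, so a tear exposes the basal cells to both a drop in osmolarity and low sodium. This should give the fastest movement towards the wound. Choline chloride at 270 mOsmol/l largely removes the osmotic cue but keeps external sodium low, leaving a reduced response. Sodium chloride removes the same osmotic cue and adds the suppression from high sodium. Because the two baths match in osmolarity and essentially in chloride, the gap between them reflects the change of cation.

Tricaine blocks voltage-gated sodium channels, so it could conceivably blunt a sodium effect. That would require the skin to sense sodium through those particular channels, whereas epithelial sodium uptake generally uses other routes. The dose is also identical in every bath, so there is no good reason to expect a different ordering.

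For the comparison, I'll average speeds within each larva at matched distances from the tear, plot them over the 15 minutes, and treat larvae as replicates with clutch as a blocking factor. Unwounded larvae should stay near baseline in all three media. The size of the gap remains to be measured, but the expected order is E3 fastest, choline chloride intermediate and sodium chloride slowest.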